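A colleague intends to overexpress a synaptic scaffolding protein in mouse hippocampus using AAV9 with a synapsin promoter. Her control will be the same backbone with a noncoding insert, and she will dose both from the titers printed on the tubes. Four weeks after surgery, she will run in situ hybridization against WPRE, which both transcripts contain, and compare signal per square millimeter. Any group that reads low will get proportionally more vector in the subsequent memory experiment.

Review: The automatic dose correction needs a check first. WPRE staining reports RNA, which depends on how a transcript is made and handled as well as on how much vector arrives.

In rat midbrain at six weeks, a self-complementary AAV5-CBh null carrying a constitutive transport element gives weaker chromogenic WPRE signal than its α-synuclein partner, even at 1.5 times the dose. The explanation could lie in the RNA or in the preparation's potency. Whether a mouse hippocampal AAV9 pair behaves similarly is an open question, so she should test her own vectors.

First, she should measure both stocks together by droplet digital PCR, confirm consistent titers from replicate dilutions, and match them. This controls what goes into the syringe. It does not abolish the difference in the rat pair and cannot guarantee equal staining in hers.

Second, she should trace the labeled territory through serial sections before scoring density. She wants signal throughout the intended hippocampal region, with an extent in keeping with the dose.

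Third, and most important, she should inject a few mice with each matched stock and compare WPRE signal with vector DNA in equivalent hippocampal samples, collected before any cell loss. Four weeks is suitable if the tissue is still healthy then. A poor preparation might produce a convincing outline, so the second step is not enough. Comparable DNA argues for comparable delivery, although some of those genomes may be silent.

I recommend replacing her correction rule with three outcomes. If the control has less DNA, she should suspect underdelivery and troubleshoot the lot and injection. If it has equal DNA but less signal, she should leave the dose alone and abandon density for this comparison. If both measures are similar, she should go ahead with her density comparison for this pair at that time point.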